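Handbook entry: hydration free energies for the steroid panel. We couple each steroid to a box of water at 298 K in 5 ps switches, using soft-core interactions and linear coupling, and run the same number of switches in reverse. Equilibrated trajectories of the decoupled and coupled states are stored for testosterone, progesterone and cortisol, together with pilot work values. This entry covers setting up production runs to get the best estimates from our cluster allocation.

With linear coupling, water lingers inside a growing steroid and is expelled late, which dissipates work. Use enveloping distribution sampling (EDS) with a negative s and a moving offset. Steps 3 and 4 matter most.

1. Keep soft-core Lennard-Jones and electrostatic interactions, because EDS complements them.

2. Call the decoupled state A and the coupled state B. Measure the mean μ and standard deviation σ of ΔU = U_B − U_A in each, using the switching energy definitions. Check that singular overlaps do not dominate, since these statistics set the path.

3. Set E(λ) = (1−λ)μ_A + λμ_B. This gives ΔU a steadily moving target.

4. Set s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), starting at α = −10. With negative s, lingering water that holds ΔU above the target strengthens the coupling, so the cavity opens earlier. The customary positive s favors whichever state already has lower energy and can create barriers.

5. Switch λ linearly in both directions on U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))], where β = 1/kT. Include the changing offset in the work, because it is part of the potential.

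6. Tune α by comparing mean dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with the linear pilot. Values near zero restore linear coupling, while very negative ones narrow the intermediate distributions too much.

7. Plot ΔU and nearest steroid–water distances against λ to confirm that the two directions have moved closer. Lengthen the switches if forward and negated backward work distributions barely overlap.

8. Apply the Bennett acceptance ratio and add E(1) to the A-to-B estimate, because the path ends at U_B − E(1).

Expect the saving mainly during coupling. The molecular evidence rests on one force field, so do not skip step 6.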